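Can the most convincing-looking sample be the wrong one to take? Two things I've been reading suggest so.

In mice that sicken days after a dose, blood markers of heart damage can crest while the animals seem healthy. By the time they look ill the markers may be normal, probably because the leak has eased and the proteins clear fast.

In dog stem cell cultures making blood, floating cells grow ever more plentiful, but the progenitors are there around day seven and can be gone by day nine. Nobody knows whether species or protocol sets that schedule. What the cases share is a conspicuous cue that trails the thing being sought.

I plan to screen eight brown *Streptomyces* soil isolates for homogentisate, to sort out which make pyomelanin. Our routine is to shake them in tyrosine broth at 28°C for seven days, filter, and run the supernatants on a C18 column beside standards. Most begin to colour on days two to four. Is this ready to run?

I would be looking for an early participant only once the visible outcome is mature. If it has been used up in between, its absence says nothing about its role.

Homogentisate matches the markers and progenitors, and dark broth matches the sick mouse and crowded dish. My errors would be false negatives, with real pyomelanin producers filed under another pathway.

The analogy can't tell me when to look. For that I have *Aeromonas media*, where homogentisate peaks at first browning and is scarce twelve hours either side, its fall probably due to oxidation. The evidence is thin and my isolates may differ, so the plan needs a time course. I'll sample every twelve hours through onset, add a sample at each isolate's first tint, and acidify and freeze the supernatants. I'll run the first-tint samples before calling any isolate negative.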